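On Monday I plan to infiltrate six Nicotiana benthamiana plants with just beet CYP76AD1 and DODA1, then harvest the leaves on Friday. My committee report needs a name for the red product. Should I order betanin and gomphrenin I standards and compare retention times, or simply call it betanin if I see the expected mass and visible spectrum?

I need the standards. With no added glucosyltransferase, these leaves make a little betacyanin, mainly gomphrenin I, and traces of betanin at most. Both give m/z 551.1 and a 538 nm maximum, so the simpler option would put the wrong name in my report. An RP18 column separates them at 0.6 ml/min with 2–22% acetonitrile in 0.1% formic acid over 20 minutes. I'll include a control with the 5-O-glucosyltransferase Db5GT, which does make betanin, and name my product by which standard it elutes with.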